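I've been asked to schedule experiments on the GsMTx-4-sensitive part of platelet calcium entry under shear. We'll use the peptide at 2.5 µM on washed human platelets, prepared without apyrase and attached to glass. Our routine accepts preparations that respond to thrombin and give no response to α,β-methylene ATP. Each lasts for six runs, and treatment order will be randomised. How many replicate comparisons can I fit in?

Ageing of the platelets shouldn't bias things, given the random order. What gives me pause is defining a component by one drug, since a second site of action can distort the answer. Bafilomycin, used to halt digestion in lysosomes, can strand proteins in the Golgi, probably because it disturbs acidity there too. My equivalent would be P2X1, whose calcium responses drop about 40% with this dose. In whole blood that can inflate the mechanosensitive estimate, so I'd need 1 µM NF449 on both sides.

But P2X1 has to be working for that to happen. Without apyrase it desensitises, and our acceptance test shows it is silent. I can leave NF449 out. I'll book three vehicle and peptide pairs per preparation, average them, and count each donor once.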